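Can a badly damaged enzyme give a normal result? A bacterial sensor kinase can. Mutants retaining only a little activity may still control a downstream reporter fully, so important residues seem dispensable until the purified proteins are tested. Any output that demands only a fraction of the available activity can conceal weakness in this way.

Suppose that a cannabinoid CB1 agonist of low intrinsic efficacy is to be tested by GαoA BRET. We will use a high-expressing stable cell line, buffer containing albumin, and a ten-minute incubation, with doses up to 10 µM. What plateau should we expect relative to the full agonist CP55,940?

Here too, activity is read through an amplifying step.

| Kinase experiment | Receptor experiment |
|---|---|
| Impaired mutant | Weak agonist |
| Surplus kinase activity | Spare receptors |
| Reporter fully controlled | Sensor fully activated |
| Mutant called normal | Agonist called full |

An intermediate plateau may therefore be much too low a guess.

**What to predict:** Provisionally, a full-height curve. In dopamine D2 GαoA BRET, very weak agonists can equal dopamine, including one that seems inert in cAMP assays. Other laboratories' results are mixed, and CB1 needs its own check.

**What to do:** Include an established partial agonist. If it reaches the reference maximum, rank efficacy with a less amplified readout, such as arrestin recruitment, at the same time point. Assess bias by comparing operational-model transduction coefficients, log(τ/KA), between pathways after subtracting the reference's value in each.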